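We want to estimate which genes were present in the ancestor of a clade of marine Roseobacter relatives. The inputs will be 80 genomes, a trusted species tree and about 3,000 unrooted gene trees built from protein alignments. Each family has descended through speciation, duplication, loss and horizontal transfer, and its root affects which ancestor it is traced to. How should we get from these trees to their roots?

Each candidate root implies a history, so parsimonious reconciliation minimizes L + 2D + cT, counting losses, duplications and transfers. Since common events seem to deserve low prices, frequent transfer suggests lowering c from its default of 3. Yet in simulated prokaryotic families, raising c improves roots even when transfer abounds. Set c = 5.

Heavy transfer still drives these roots tipward. Branch lengths supply separate evidence, because under a clock the tips lie equally far from the root. Minimal ancestor deviation finds the root departing least from a clock. Since your trees are reconstructed, use it for moderately or heavily transferred families, and reconcile the quiet ones at 1/2/5.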